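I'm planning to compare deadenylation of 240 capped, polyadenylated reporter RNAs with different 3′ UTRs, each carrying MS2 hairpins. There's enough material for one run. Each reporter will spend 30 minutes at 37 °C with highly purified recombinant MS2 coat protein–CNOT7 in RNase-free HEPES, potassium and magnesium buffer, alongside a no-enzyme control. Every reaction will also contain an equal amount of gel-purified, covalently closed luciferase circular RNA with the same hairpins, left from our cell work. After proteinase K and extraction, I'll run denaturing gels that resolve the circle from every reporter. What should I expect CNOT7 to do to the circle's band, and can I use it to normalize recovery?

Let's start with what CNOT7 needs. It is a 3′-to-5′ exonuclease that prefers adenosines and works from a free 3′ end. Our circle has none, so even an internal A-rich spacer is out of reach. The hairpins will recruit the fusion, but tethering cannot give it an end to attack.

Could something else open the circle? Magnesium promotes backbone cleavage as well as supporting catalysis, and one nick would move a molecule out of the circular band. But 30 minutes at 37 °C in ordinary near-neutral buffer should cleave very little, and the no-enzyme control gets the same exposure. An endonuclease carried in with the protein would affect only the enzyme lanes, though highly purified protein and RNase-free buffer leave us little reason to expect one. Gel purification should have removed most linear precursor, and any molecules nicked in storage were already missing from the band we will measure.

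Next we have the coat protein, which binds tightly enough to shift RNA or drag it into the interphase during extraction. That could make recovery depend on the presence of enzyme, except that we digest with proteinase K first and then run a denaturing gel. The circle's hairpins also compete with the reporter for the fusion, which may slow deadenylation. Since every reaction gets the same amount, that competition is a shared condition of the comparison.

Finally, circles migrate anomalously on denaturing gels, but ours is resolved from every reporter. It also goes through the same extraction and loading as the reporter in its tube, so it tracks the losses we want to correct, while we read tail shortening from the reporter's mobility.

We should expect the circle's band to keep its position and, apart from handling losses, its intensity. There is little risk in using it to normalize recovery, so we can run the experiment as planned.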